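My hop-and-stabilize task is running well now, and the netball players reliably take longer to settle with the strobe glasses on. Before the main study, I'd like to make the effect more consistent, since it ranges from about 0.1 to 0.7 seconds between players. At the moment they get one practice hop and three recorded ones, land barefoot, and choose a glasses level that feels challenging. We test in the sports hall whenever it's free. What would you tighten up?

I'd first stop letting players choose their level. What feels challenging varies with confidence, so they're getting different visual conditions. Higher levels usually block more vision but also flicker more slowly, so check in your pilot before assuming that turning it up will strengthen the effect. Use one setting for everyone, such as the median pilot choice, provided nearly all can land it safely. For the control condition, have them wear the same glasses set to clear. Individual levels are worthwhile only if you need equal difficulty, and then should be set by a performance rule on a separate day.

Next, add hops. Time to stabilization is noisy, and a difference between two three-hop means is noisier still. Give three to five practice hops per condition, then record six to eight of each in alternating short blocks, counterbalancing which comes first. Allow 30 to 45 seconds between hops. Standardize the warm-up, landing leg, arm position and hop distance, say 40 percent of height over a low hurdle, and film a few to check that players aren't hopping more cautiously under strobe. Define failed landings beforehand and count them, since silently repeating them hides the worst performances. Barefoot is fine if it stays consistent.

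The hall matters mostly through lighting, because the lenses darken rather than fully block, so brightness changes what players can see. Use the same spot, facing the same way, with the same lights on and daylight excluded where possible, and log a lux reading. Book quiet slots before training, so that fatigue and background movement don't creep in.

Check your settling criterion too. Use the same threshold for both conditions and a fixed recording length, around 10 seconds or more, and inspect the 0.7-second players' traces, since one late wobble can add a lot.

Some of the spread is probably real, and an effect in the same direction for everyone is already a good result. Run eight to ten players twice on the tightened protocol. If the same people show large effects both times, keep that variation and size the main study around it.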